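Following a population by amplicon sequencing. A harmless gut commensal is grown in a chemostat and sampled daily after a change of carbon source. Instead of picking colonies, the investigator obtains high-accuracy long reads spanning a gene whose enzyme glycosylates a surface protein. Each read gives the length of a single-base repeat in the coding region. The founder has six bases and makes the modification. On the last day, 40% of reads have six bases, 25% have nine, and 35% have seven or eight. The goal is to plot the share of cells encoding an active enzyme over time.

Pooling all in-frame reads would put the final point at 65%, but this treats two different proteins as one. The nine-base allele adds an amino acid, and a single added residue can eliminate detectable activity. The curve could be too high by the whole frequency of that allele. Build it as follows.

1. Take the proven length, r = 6, as the reference, and compute d = n − r for each observed length n. Store frame and function as separate fields.
2. Classify reads with d = 0 as ON, provided the gene otherwise matches the founder's.
3. Classify reads as OFF when d is not a multiple of three, unless the shift comes late enough to leave a functional protein.
4. Classify the remaining lengths as "in frame, function unresolved". Keep them out of the ON tally, and treat them as missing in any binary field.
5. Plot each day as a band from A/N to (A + U)/N, where A counts ON reads, U counts unresolved reads and N counts all reads. If the frameshifts are disabling, the final band spans 40% to 65%.
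6. Recover several nine-base clones, from separate vessels where possible so that they are independent. Assay the modification beside founder and frameshifted controls, and measure the repeat again in each assayed culture. A bulk sample will not serve, because its six-base cells supply product.
7. Validate negatives by confirming that the acceptor protein, which may switch on its own, is present. Use mass spectrometry or denatured material, since adjacent sugars can block antibodies at the cell surface.
8. Reclassify the length as ON if product is consistently detected, or OFF if it is consistently undetectable. Where clones disagree, investigate the rest of the pathway.

This precaution rests on one enzyme, and nobody can infer from it how often others are equally sensitive. Any length shown to work in this gene should be counted ON. Repeats in promoters have no reading frame and require their own calibration.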